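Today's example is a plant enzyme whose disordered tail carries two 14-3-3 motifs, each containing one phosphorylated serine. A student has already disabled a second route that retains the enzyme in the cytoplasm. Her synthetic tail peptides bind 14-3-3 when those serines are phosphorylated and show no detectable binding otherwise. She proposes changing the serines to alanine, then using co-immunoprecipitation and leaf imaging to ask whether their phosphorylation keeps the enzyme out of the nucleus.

When would we object to putting alanine inside a binding motif? We would object if the partner gripped the unmodified segment, as DYNLL1 does. There, a substitution even several residues from the anchor can loosen the contact directly, and small losses at neighbouring motifs can accumulate. You might blame missing phosphate for an interaction that never needed it. In that setting you would preserve each whole footprint and test its sites separately.

Now look at her peptides. They bind only when phosphorylated. The phosphate is what 14-3-3 recognises, so losing the interaction when she prevents phosphorylation is exactly the effect she means to test. Sparing those serines would defeat the experiment.

She should go ahead as proposed. She makes the alanine mutants, confirms that they are expressed at the parent's level, and measures binding and nuclear signal in the background she has prepared. If binding falls and the enzyme enters the nucleus, that result and her peptide data support the ordinary reading that phosphorylation promotes cytoplasmic retention.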